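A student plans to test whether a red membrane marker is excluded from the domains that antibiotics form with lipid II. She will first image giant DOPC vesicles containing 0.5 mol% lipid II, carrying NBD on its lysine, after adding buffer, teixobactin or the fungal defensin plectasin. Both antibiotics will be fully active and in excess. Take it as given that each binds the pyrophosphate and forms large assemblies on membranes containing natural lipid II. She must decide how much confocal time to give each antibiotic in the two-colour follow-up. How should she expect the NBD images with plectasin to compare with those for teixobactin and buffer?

If both antibiotics gather lipid II into large assemblies, the obvious expectation is bright NBD patches with either one and an even rim with buffer. But the assemblies are given for natural lipid II, and these vesicles carry a version modified on the stem peptide's lysine. I need to consider whether each antibiotic can ignore that change.

Potency and dose are already covered. Fluid DOPC should allow clustering without forming domains itself, and 0.5 mol% should be visible. NBD could partly quench when crowded, but I would still expect redistribution to show.

Teixobactin grips the pyrophosphate and first sugar, and assembles through its own backbone into beta sheets. The stem peptide contributes little, so a dye on the lysine should stay out of the way. Plectasin is a larger, folded molecule whose contacts extend from the pyrophosphate onto the stem peptide, including the glutamate immediately beside that lysine. Its assembly also requires neighbouring proteins to pack around the bound lipid. Attaching NBD removes a positive charge and adds an aromatic group close to those contacts. That could disrupt packing even while pyrophosphate binding survives, so a shared target does not guarantee shared tolerance of the label.

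I therefore expect clear domains with teixobactin, while plectasin will more likely give a largely uniform rim resembling buffer. I am fairly confident about teixobactin and only moderately so about plectasin, since I am inferring interference from the label's position. A uniform rim would not show that plectasin fails to cluster natural lipid II, and it would leave no visible domains against which to judge red marker exclusion.

She should give most of the two-colour confocal time to teixobactin, booking more for plectasin only if the initial NBD images show convincing patches.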